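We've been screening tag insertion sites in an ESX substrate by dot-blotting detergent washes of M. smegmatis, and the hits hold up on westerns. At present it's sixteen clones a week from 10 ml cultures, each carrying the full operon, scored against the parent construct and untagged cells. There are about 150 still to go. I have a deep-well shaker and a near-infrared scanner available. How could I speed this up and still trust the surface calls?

Move to 96-well deep-well plates, which should cover all 150 in duplicate in two or three weeks.

1. Pilot known hits and negatives, growing 0.6 to 1 ml with Tween under breathable seals.
2. Put parent, untagged and, ideally, secretion-defective controls on every plate. If your operon has an upstream esx pair, try deleting that first, since secretion motif mutants can remain detergent-extractable. Check that the control gives signal in cells but none in the wash.
3. Harvest at similar ODs, wash, and extract fresh pellets in 100 µl. Spin the transferred extracts again, because stray cells give false positives.
4. Dot onto nitrocellulose and probe for the tag and GroEL2 in separate infrared channels, rejecting leaky wells. Include lysate dilutions to check sensitivity.
5. Dot pellet lysates too, so poor expression isn't scored as failed export.

Confirm hits and borderline clones by western, and test finalists by intact-cell staining or protease shaving, since extractability alone doesn't prove exposure.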